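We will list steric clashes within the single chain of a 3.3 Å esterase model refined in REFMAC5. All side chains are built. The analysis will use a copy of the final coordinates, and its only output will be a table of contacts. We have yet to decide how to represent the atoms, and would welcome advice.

Truncated side chains often hide clashes, but this model has none.

The natural method adds calculated hydrogens, and additions that cost no parameters can still change a fit. Indeed, in REFMAC5 at worse than 3 Å, riding hydrogens usually raise R free by about half a point. Hence the default of refining without them, with automatic weighting, and with homologue and jelly-body restraints in consecutive runs.

Whatever its unknown cause, that penalty requires hydrogens to take part in the refinement calculation. This copy yields only a table and never returns to REFMAC5, so the model and its R free cannot change.

Proceed in the ordinary way. Have MolProbity add all hydrogens, run its all-atom contact analysis, and tabulate overlaps of 0.4 Å or more.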